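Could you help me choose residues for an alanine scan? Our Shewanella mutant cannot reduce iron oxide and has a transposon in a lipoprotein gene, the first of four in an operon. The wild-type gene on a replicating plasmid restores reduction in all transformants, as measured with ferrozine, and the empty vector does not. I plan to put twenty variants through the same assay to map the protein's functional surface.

Validate the rescue before choosing residues. Your plasmid could recombine into the operon and reactivate silenced downstream genes, even in every transformant, making inactive variants look functional. Empty vector lacks the homology to reveal this. How often it happens is unknown.

Run downstream RT-qPCR on your rescued ferrozine cultures, alongside wild type, mutant and vector control. Check integration by junction PCR and repair with primers outside the cloned region. If downstream genes stay silent and the locus is unchanged, start scanning. Otherwise, use an in-frame deletion complemented from a distant site with minimal homology, and recheck expression.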